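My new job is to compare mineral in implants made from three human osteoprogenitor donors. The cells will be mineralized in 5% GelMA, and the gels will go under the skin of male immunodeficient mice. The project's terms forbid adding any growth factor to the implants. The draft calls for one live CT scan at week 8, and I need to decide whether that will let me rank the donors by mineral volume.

At week 8 I would be ranking empty scans. Gels like these lose their mineral under mouse skin and form no bone without added BMP-2. Ordinarily I would load each 65 µL gel at implantation, starting with 22.5 µg BMP-2 in 40 µL fibrin glue, and keep the late endpoint. Our terms rule that out, and giving extra calcium and phosphate in culture will not make the mineral last.

The first thing to try is therefore finishing before the decline. I expect a signal for about three weeks and none after about five. Since that timing rests on limited observation, I will follow a few implants from baseline, scanning weekly through week 8 at a fixed threshold. I will describe the readout as mineral volume, because CT alone cannot establish bone.

I will move the main donor comparison to week 3. I expect the weekly scans to hold up until about then, and if they fall sooner, I will use the last week before the drop.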